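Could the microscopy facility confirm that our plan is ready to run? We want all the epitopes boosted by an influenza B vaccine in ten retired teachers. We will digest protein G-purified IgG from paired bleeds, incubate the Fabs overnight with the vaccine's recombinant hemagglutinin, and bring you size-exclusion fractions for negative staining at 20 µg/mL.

Thank you for the details. Serum proteins cluttering the grids would be the common concern, but your IgG purification and column deal with those.

The column itself gives us pause, because you want a complete inventory from material that has been fractionated. Loose associations tend to break along the way and then look as though they never existed. In mildly heated yeast, a protein can form visible granules yet be absent from the granule pellet, probably having dispersed when the cells were opened.

Your donors have decades of influenza exposure. Their recalled antibodies may favour older strains and slide off the vaccine antigen as single Fabs, leaving your list short.

In influenza A, there is a little evidence that boosted Fabs missed on the vaccine antigen show up on an older one. We suspect the same for B, so please run a pilot first. Add two hemagglutinins from B strains that circulated earlier in your donors' lives. For three donors, prepare each bleed separately with each of the three antigens, and keep staining delays equal. A missed response should show as a post-vaccination gain on an older antigen only. Carry any antigen that reveals one into the full study.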